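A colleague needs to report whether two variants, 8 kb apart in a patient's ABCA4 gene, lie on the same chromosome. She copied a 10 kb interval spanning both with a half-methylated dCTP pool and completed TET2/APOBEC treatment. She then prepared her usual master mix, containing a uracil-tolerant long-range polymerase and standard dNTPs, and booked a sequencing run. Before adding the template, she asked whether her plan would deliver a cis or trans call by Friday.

The call depends on recovering molecules that span both variants, and her master mix puts that at risk. After enzymatic conversion, 10 kb templates can fail with standard dNTPs yet amplify well when 5-methyl-dCTP is supplied again. She should remake the mix with dCTP and 5-methyl-dCTP at 100 µM each, keeping dATP, dGTP and dTTP at 200 µM each, and confirm that her enzyme incorporates the analogue. The identifying mutations will be unchanged. Support for this fix is only qualitative, so she should keep the original mix as a control and look for full-length bands before sequencing.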